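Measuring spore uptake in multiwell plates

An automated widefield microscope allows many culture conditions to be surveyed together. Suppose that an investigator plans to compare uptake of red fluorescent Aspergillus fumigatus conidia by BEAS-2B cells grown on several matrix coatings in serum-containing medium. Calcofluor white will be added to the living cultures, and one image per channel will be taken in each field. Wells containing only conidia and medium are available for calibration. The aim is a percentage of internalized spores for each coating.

Such data arise when software finds each red spore, measures its calcofluor signal, and calls it internal if it falls below a threshold from the cell-free wells. In flow cytometry, this logic greatly overestimates uptake: most conidia on BEAS-2B cells in serum score as negative while still external, even against controls matched for time and medium. A camera using the same rule should not be presumed safe.

What makes the spores dim? Arrested germination could leave less stainable wall, or contact with the cell could shield them from dye. Both remain possibilities, and the choice of method is the same whichever, if either, is right.

Uptake should be scored by position. Prelabel the conidia with calcofluor, fix after coculture, and stain host membranes with fluorescent wheat germ agglutinin, using 5 µg/mL for 30 minutes. Replace the single image, in which surface spores can appear internal, with a confocal z-stack covering the entire cell volume. Because washing removes many spores, use cell-associated conidia as the denominator. Compare the coatings by the percentage lying within the cell boundary in three dimensions.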